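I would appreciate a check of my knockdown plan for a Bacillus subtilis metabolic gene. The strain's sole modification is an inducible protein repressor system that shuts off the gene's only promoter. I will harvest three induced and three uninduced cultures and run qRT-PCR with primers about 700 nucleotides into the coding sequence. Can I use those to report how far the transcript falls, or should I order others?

Validate the primers you have, using a dilution series to confirm near-doubling per cycle and a melt curve to check for a single product. Their location is fine.

Position becomes a concern when an antisense RNA covers the start of a message. In Staphylococcus epidermidis, paired-termini antisense can sharply lower signal at the bound site with little downstream change, although labs differ and anyone using that design should compare both positions. Your strain uses a protein to repress the only promoter. Transcription falls along the whole gene, and there is no introduced antisense to pair with the message or carry over into the reaction.

Treat the RNA with DNase, include controls without reverse transcriptase, and choose a reference gene that is stable under induction. Subtract reference Ct from target Ct for each culture. The induced mean minus the uninduced mean is ΔΔCt, and 2^(−ΔΔCt) gives the fraction of transcript remaining.

Go ahead with your existing pair, and report that fraction with the variation among cultures.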